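A test that is easy to pass cannot separate the healthy from the weakened. In prostate cancer cells given an androgen receptor blocker, knocking down that receptor delays the formation of stress granules, which are clumps of RNA and protein. The customary harsh chemical stress conceals the delay, probably by overriding the receptor's contribution. Mild stress and early sampling reveal it. The principle is to compare where the response has little to spare.

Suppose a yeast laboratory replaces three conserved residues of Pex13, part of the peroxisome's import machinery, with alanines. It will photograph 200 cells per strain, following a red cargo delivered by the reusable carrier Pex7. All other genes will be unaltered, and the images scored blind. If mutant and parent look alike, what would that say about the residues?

It would say little, because delivery is being tested with a generous supply of carrier, and a response at its ceiling can absorb a large loss. Native Pex7 corresponds to the harsh stress: about a tenth as much still gives normal import. Residues that help return it for another trip could therefore be written off.

Here the thing to turn down is the carrier itself. Before dismissing the residues, reduce Pex7 about tenfold in both strains with a tetracycline-responsive RNA switch, confirm this by immunoblot, and ease off if the parent stops importing. A gap that opens now means the residues matter when carrier is limiting. Also spin down organelles from cells with native Pex7 levels, and see whether the mutant leaves more of it stranded there.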